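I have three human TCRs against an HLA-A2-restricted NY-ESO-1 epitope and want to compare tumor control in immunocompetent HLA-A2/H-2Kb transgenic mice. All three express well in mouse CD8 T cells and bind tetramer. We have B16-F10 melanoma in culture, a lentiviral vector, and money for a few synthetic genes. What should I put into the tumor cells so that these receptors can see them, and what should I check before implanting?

Express a single-chain trimer with **human β2m, unmodified Y84 and H74L**. This choice matters most. The natural design for a mouse cell would pair mouse β2m with Y84A or a Y84C disulfide trap, yet on the A2/Kb chain either can produce no response from otherwise effective T cells. Supplying full-length antigen alongside the heavy chain can also fail, even with a ubiquitin tag, perhaps through poor processing or loading in mouse cells.

Order a gene that begins with the human β2m leader and runs straight into your epitope. Continue with a 15-residue Gly/Ser linker containing no cysteine, mature human β2m and a 20-residue Gly/Ser linker. End with the membrane-anchored heavy chain, comprising HLA-A2 α1 and α2 plus H-2Kb α3 to engage mouse CD8. Count positions 74 and 84 from the mature heavy chain. Order a second copy with an irrelevant A2 epitope.

Then proceed in this order:

1. Prove each TCR on peptide-pulsed B16 expressing ordinary, untethered A2/Kb. Give IFN-γ first if HLA staining is weak. This lets you tell a bad receptor from a bad construct.
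2. Detect each trimer at the surface through its human β2m.
3. Try killing and cytokine assays on both lines, with undiluted supernatant among the samples because the signal may be near background.
4. If validated cells stay silent, test β2m origin and groove mutations one at a time, judging by epitope-specific response.
5. Include a receptor with almost no binding. If it responds too, high antigen density may be flattering your candidates.
6. Implant engineered and parental B16 in the transgenics and compare growth. Melanoma carrying human β2m can grow normally without preconditioning.

Evidence for this design is limited to one epitope and one family of TCRs, and we cannot say which of its three features rescues recognition. Trust your own pilot, and assess natural processing separately on human tumor cells.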